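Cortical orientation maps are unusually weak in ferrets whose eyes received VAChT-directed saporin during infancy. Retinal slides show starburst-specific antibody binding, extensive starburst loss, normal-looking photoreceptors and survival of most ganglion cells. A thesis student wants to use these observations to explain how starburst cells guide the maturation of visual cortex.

1. How does such a lesion arise? Living cells die according to uptake and vulnerability, so selective staining can coexist with horizontal cell loss as severe as the target's.

2. What should the student measure? Because collateral damage is hard to predict, she should survey all layers in matched vertical sections with ChAT, calretinin and Brn3a. Each class loses 1 − (treated density / control density). Calbindin can corroborate missing horizontal cells.

3. What if both populations are depleted? The weak maps then reflect retinal disruption, and the specific role of starburst cells remains undetermined.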